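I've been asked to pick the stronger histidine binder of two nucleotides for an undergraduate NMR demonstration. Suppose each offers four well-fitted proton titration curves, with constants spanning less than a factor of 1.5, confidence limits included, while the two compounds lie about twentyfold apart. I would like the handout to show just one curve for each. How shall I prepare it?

One curve apiece is fine. I would hesitate if the variation within a compound approached the distance between compounds, because then the signal I picked could determine the winner. AMP with glycine can change places that way, depending on whether H8 or H2 is read. With four good curves each, a spread under 1.5-fold and a twentyfold separation, no pairing of my signals could swap the order.

So I'll take the best-resolved nonexchanging proton from each nucleotide and plot its shift against histidine concentration, L. I'll fit δ = δ₀ + Δδmax·L/(Kd + L), letting the initial shift, the limiting change and Kd vary. That form is suitable when Kd is much greater than the nucleotide concentration, and I'll use the quadratic binding equation otherwise.

Each caption will state the proton, the solution conditions and the constant with its bootstrap interval. The separation is well beyond the uncertainty, so I'll print those two curves and use the nucleotide with the lower Kd for the demonstration.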